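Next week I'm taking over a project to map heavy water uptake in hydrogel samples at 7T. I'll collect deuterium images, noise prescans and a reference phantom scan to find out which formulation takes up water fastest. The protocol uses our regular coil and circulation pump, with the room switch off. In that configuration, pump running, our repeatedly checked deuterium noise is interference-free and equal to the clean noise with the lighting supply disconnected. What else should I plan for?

Weak deuterium signals at 7T make me think about the lighting. It can add receive noise, and killing the circuit at the main breaker reduces that. The finding belongs to one room and head coil, with the likelihood that ordinary switching leaves a little noise behind. Without local information, I'd get safety clearance and work with the breaker off.

But I do have local information. Our room switch already gives the same clean noise as disconnecting the supply, at the right frequency and over repeated checks. Those checks include the pump, and I'm bringing in nothing new. A trip to the breaker panel would gain me nothing measurable.

My effort should go into making the gels comparable. I'll cut them to the same dimensions, hold the temperature steady and time each series from first contact with the heavy water. Gain and bandwidth will stay fixed.

I'll shut the RF door, use the room switch and run the prescans, gels and reference as the protocol stands.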